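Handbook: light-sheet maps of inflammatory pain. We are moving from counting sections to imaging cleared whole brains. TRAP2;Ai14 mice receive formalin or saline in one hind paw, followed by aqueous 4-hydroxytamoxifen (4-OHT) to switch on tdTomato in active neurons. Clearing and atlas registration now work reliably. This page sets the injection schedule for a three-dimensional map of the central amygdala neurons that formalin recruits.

Cells turn red when activity-induced CreER meets 4-OHT. Handling and needle puncture also induce CreER here, so dosing at the one-hour Fos peak labels those cells permanently, whichever microscope you use.

1. Inject paws at 9:00 and give 4-OHT at 14:00. The needle's contribution lingers at two hours but largely fades by five, while formalin-driven activity persists.
2. Pilot both delays, including 4-OHT-only mice, because evidence for five hours is preliminary.
3. Keep the delay where saline approaches that baseline and formalin stays high, because contrast matters more than total counts.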